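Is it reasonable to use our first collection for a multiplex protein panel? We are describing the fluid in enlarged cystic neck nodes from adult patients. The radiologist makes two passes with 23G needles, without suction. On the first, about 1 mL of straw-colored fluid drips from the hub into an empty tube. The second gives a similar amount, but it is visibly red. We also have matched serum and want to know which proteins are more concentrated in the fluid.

The detail that matters is the milliliter of fluid collected in an empty tube. Your first pass already provides far more undiluted material than the assay needs, so go ahead and use it.

First passes can disappoint when a solid node yields only microliters that must be flushed from the needle. That dilutes the sample roughly a hundredfold, and poor recovery can then cost more than blood contamination. In that setting, limited evidence favors the first flush of a second pass, checked against equally diluted blood. You have neither scant recovery nor a flushing step, and your second collection adds visible blood.

1. Put the first collection on ice, and record its volume, appearance, and time to processing. Keep the second separate, and let diagnostic needs take priority.
2. Centrifuge promptly at 400 g for five minutes, then transfer the supernatant without disturbing the pellet. If debris remains, clarify it as the assay manufacturer recommends, treating all patients' samples alike.
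3. Freeze small aliquots at −80°C so that each is thawed only once.
4. Run a short dilution series on a few samples to confirm that this fluid behaves properly in the assay and reads within range.
5. Assay each patient's first collection and serum on the same plate, with blanks, at the same validated dilution where possible. There is no reason to mimic a needle washout with diluted finger-prick blood.
6. Use a consistent detection rule, account for any dilution differences, and calculate each protein's fluid-to-serum ratio within each patient. For log-scale output, take the paired difference. Correct for multiple testing across the panel.

Report higher levels as enrichment in cyst fluid. They do not establish secretion by the node, because proteins can also arrive in lymph or accumulate as cells break down.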